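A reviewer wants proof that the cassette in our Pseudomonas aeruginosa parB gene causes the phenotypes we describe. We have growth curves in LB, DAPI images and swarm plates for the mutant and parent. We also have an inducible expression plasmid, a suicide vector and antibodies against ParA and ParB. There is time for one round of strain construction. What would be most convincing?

Replace the disrupted gene with the wild-type sequence at its native position, leaving no vector or duplication. Added copies are a risky use of your time. A plasmid can oversupply ParB even uninduced, and excess disturbs segregation too. A single-crossover integrant can look normal on both blots while its segregation and motility remain faulty, possibly because of subtle differences in balance or timing.

1. Clone the wild-type region, spanning the cassette site, into a suicide vector with a counterselectable marker such as sacB. Save the integrant, but do not abandon the work if it looks like the mutant.

2. Counterselect on sucrose. Some colonies will retain the cassette, so establish by PCR and sequencing that yours has only the intact locus.

3. Grow parent, mutant, integrant and revertant in the same batch of LB and harvest at the same phase. Expect a mutant's anucleate fraction to roughly double in stationary phase.

4. Score around 1,000 cells to demonstrate the defect and 5,000 or more to support complete recovery. If none of N cells is anucleate, report an approximate 95% upper limit of 3/N.

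5. Run separate swim and swarm assays. A better growth curve is insufficient evidence of rescue.

6. Probe for both partners, which stabilize each other, and check ParB by immunofluorescence. Most growing cells should regain two to four symmetrically placed foci.

If the revertant recovers, tell the reviewer that the phenotypes map to the replaced region. If a verified revertant does not, look for a secondary mutation. Repair cannot exclude effects on adjacent genes or the loss of ParA that accompanies a null. A partial deletion keeping the first 90 residues of ParB preserves ParA and would address the latter.

Integrant failure is known from just one allele and background, without quantification. Other expression designs might work, so report what your own intermediate does.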